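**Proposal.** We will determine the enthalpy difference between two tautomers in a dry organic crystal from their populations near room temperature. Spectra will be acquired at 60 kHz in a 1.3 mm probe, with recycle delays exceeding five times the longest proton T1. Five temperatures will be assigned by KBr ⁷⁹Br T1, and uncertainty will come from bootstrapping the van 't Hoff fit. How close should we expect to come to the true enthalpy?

**Review.** Saturation might seem the obvious threat to the populations, but your recycle delays take care of it.

My concern is that every bootstrap sample inherits the same measuring method. Whatever error belongs to that method never enters the interval. Aromaticity calculations offer a warning: a ring can pass one method's internal diagnostics and still change classification under another, for reasons not established.

In your case the method is bromine relaxation. It can read about 10 K apart from the KBr shift and enlarge a span by half, even when its steps equal the controller's. You could report a tightly bounded enthalpy roughly a third too small in magnitude. This remains unexplained, and other groups' results are mixed, so please check locally.

Add both KBr measurements and sealed neat methanol at three or more set points, under your experimental spinning and flows. Fit against methanol if another thermometer supports its span within 1–2 K. If no two agree, quote the enthalpy on each scale.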